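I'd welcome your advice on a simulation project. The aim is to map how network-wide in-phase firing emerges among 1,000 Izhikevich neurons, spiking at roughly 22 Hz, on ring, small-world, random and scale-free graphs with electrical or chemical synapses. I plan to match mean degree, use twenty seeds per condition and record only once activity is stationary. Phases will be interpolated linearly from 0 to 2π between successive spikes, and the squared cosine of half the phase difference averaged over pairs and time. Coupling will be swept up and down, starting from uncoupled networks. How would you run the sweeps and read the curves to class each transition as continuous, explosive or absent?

Let's imagine that our classification turned out wrong although seeds agreed and every trace looked stationary. All those checks share one score, so could it have manufactured the shape? We can rewrite cos²(Δφ/2) as (1 + cos Δφ)/2. Averaging over all pairs gives S ≈ (1 + ⟨R²⟩)/2, where R is the Kuramoto order parameter, with a correction of order 1/1,000. This smooth relation cannot create a jump or hysteresis. It does put incoherence at 0.5 and soften the onset, since R = 0.3 gives only about 0.545. Travelling waves and balanced antiphase clusters also score near 0.5, but they really do lack the network-wide in-phase firing we want.

The other candidate is slow relaxation, particularly on rings or near threshold, where a drifting state can look stationary and produce a false loop. That is plausible at a few points, so we hold those several times longer. A loop caused by lag shrinks towards zero, whereas bistability persists.

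So the design should work. We start uncoupled with random phases, fix each seed's graph and drives, and raise coupling stepwise, carrying the full state forward. After settling, we average for roughly five to ten seconds, or 100 to 200 cycles, then descend from the final state in the same way. We refine the steps wherever S changes quickly and classify each seed before averaging, because jumps at different thresholds average into a smooth curve. A steady rise from 0.5 with coinciding branches is continuous. A jump that survives finer steps, supported by a persistent loop with desynchronisation at lower coupling, is explosive. A curve staying near 0.5 means the in-phase transition is absent over the tested range, and rasters will show whether waves or clusters formed instead.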